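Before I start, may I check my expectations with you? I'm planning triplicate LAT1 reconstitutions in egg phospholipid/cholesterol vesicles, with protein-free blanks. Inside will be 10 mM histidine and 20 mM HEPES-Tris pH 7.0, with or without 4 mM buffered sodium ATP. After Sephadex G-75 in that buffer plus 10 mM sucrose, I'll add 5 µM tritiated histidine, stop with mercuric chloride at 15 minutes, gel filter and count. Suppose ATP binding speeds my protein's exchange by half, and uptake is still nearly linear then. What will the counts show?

Your 10 mM sucrose balances the internal histidine, but not the sodium ATP, which adds roughly 15 mOsm inside. Would that matter? Small cholesterol-containing vesicles tolerate such a gradient with very little stretching, so they should keep their contents. Also, while uptake is nearly linear, counts reflect exchange rate and hardly depend on vesicle volume. Both sets hold the same 10 mM histidine, a 2,000-fold concentration excess over the external label, so little tracer will come back out.

So, for equal incorporated protein, the ATP vesicles should give about 1.5 times the blank-subtracted counts of those without ATP. Protein-free blanks should be low and alike, and the raw ratio will be slightly smaller.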